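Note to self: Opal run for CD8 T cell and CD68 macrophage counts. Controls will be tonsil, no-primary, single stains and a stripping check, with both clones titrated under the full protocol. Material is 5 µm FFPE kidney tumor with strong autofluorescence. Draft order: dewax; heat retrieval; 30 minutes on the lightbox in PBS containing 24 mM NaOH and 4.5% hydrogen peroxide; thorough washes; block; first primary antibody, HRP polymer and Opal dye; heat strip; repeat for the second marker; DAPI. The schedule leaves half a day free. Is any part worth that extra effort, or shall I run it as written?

The scanner will register fluorescence from dye deposited by peroxidase, plus whatever the tissue emits itself. Turning that into CD8 and CD68 counts requires that background be low, that deposition come from the antibody-linked enzyme, and that each dye report only its own marker.

Kidney tumor autofluorescence threatens the first requirement, and the illuminated alkaline peroxide bath is aimed at it. Because the bath precedes all antibodies and dyes, it cannot bleach the intended signal. The no-primary control will show what background survives the complete procedure, including the later heating.

What about endogenous peroxidase? No step is labeled as a peroxidase block, and a blood-rich tumor could deposit tyramide without any antibody. But 30 minutes in 4.5% hydrogen peroxide already exceeds a usual quench in both concentration and duration. The bleaching bath should do that job too, and residual activity would appear in the no-primary control. A separate quench would duplicate it. Thorough washing removes the peroxide and alkali before the HRP polymer arrives.

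Could the bath damage the epitopes or loosen the sections? Both are risks with alkaline oxidation after heat retrieval. However, both clones are being titrated under the full protocol, so their performance is judged after the treatment they will actually face, with tonsil providing known positive cells. Section lifting would be visible during that work and in the DAPI image, without a separate trial.

Could the first marker appear in the second channel? Antibody surviving the heat strip could recruit more HRP and create false double positives, which is what the stripping check tests. Spectral spillover could look similar, and the single stains cover that. The first dye is covalently deposited, so it should remain when its antibodies are removed.

Each step from fluorescence to marker identity is thus supported by the chemistry or by a control already planned. Run it as written and keep the half day free.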